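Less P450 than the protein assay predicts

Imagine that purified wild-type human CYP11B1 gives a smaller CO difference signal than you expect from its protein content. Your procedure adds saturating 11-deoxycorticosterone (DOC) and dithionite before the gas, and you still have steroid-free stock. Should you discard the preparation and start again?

Dithionite leaves some DOC-saturated CYP11B1 unreduced, and my chief suspicion is that your missing enzyme is simply sitting there ferric, unable to bind CO. Repeat with fresh stock and 5 mM Cymal-5, omitting DOC. The wild type converts fully under those conditions. Verify that the absolute spectrum peaks near 448 nm, without peaks near 392 or 420 nm. Cross-check against unreduced enzyme in 400 µM DOC, where A393 / 0.096 estimates µM over a 1 cm path. Keep the preparation, and quote that estimate until a clean CO measurement agrees.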